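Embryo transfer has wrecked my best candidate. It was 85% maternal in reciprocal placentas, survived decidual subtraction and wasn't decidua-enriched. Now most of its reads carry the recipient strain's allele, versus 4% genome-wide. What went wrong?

The transfer probably worked, and has shown that most of this transcript comes from the mother. Provided the recipient's allele is absent from both embryonic parents, the embryo cannot have made those reads. Decidual subtraction misses maternal sources that don't resemble average decidua, and 4% overall can easily dominate a gene that those cells express strongly.

1. Maternal cells bordering invasive trophoblast are likeliest. This thin band clings to the fetal sample but is diluted in bulk decidua, so its genes needn't look decidua-enriched. Check that border with RNA in situ hybridization or spatial single-cell data. Trophoblast signal won't clear the gene, since both sides may express it.

2. Maternal blood or immune cells are also possible. Look up the gene in a placental single-cell atlas, and see whether its recipient fraction tracks markers such as Ptprc or recipient-derived adult globin. RT-qPCR on maternal blood is a quick check, though it can miss resident cells.

3. A genotype or mapping error could be mislabelling fetal reads. Check that several SNPs agree, inspect the alignments for paralogues, and sequence those sites in DNA from all three strains. Do this first because it's cheap, and drop any faulty sites.

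If the SNPs hold, discard the recipient contribution and compare the embryo's two alleles, using sites or haplotypes that separate all three strains. A maternal bias that persists in both cross directions would rescue the candidate.

If too few reads remain, test sorted fetal cells, ideally marked with a paternally inherited fluorescent reporter. Until then, I'd leave it off your imprinted list as unresolved and check your other maternal candidates the same way.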